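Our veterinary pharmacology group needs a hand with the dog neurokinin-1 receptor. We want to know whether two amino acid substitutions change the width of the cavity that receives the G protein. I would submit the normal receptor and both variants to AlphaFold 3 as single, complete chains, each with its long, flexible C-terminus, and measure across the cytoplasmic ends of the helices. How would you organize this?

Find out first whether you will be measuring an empty cavity. With human PAR1 modeled alone, AlphaFold 3 frequently places the disordered C-terminal tail in the G protein site. If your receptor behaves likewise, you could credit a substitution with a difference that depends on the tail.

Make about 25 models per variant and count those with tail residues inside. If none has any, keep the complete chains and inspect the final set too.

If some do, first try ending the input after helix 8, the short helix beyond the last membrane span, and rerun the same seeds. Erasing the tail from finished models moves no other atoms. Confirm that helix 8 folds and that a nearby endpoint gives similar widths.

Compare the width distributions, including the fraction of narrow models. A shift in any variant means shortening all three identically and reporting it. If they still match at 100 models each, either input serves.

*"Can I count on that cut working in the dog receptor?"*

No. It is workable in human PAR1, but your endpoint has to pass the helix 8 and nearby-cut checks. Run the complete chains first, and prepare shortened ones if tails enter.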